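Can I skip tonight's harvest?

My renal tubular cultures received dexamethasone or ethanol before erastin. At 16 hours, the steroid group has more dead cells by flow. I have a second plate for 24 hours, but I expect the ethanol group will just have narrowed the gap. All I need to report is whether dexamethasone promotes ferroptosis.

Run that plate, because the controls may overtake the steroid group. Dexamethasone drains glutathione, favoring early death, but receptor-driven ferritin induction and lower labile iron apparently can win out by 24 hours.

At each time, divide steroid viability by ethanol viability within each erastin-treated replicate. Values under 1 mean sensitization, and values over 1 mean protection. Report a reversal only if both occur with a treatment-by-time interaction. Measure iron and ferritin alongside glutathione at both times. The evidence is limited to one line, so let your own time course decide.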